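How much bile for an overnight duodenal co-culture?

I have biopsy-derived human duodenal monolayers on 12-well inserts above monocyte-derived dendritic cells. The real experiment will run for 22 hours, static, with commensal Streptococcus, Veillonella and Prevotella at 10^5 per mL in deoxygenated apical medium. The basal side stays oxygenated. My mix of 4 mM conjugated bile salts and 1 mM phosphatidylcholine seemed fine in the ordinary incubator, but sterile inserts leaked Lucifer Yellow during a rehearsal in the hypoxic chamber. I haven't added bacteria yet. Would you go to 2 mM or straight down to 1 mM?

Test 4 mM with your bacteria present before you lower anything. Bile that is harmless in air can badly injure sterile cells under apical hypoxia. Commensals alone can also ruin the barrier as they overgrow. With both present, growth is restrained and the epithelium can survive, so your rehearsal doesn't tell you that the real experiment will fail.

Here is how I would run it.

1. Keep the dendritic cells, the 10^5 per mL inoculum and the chamber settings exactly as planned.
2. Prepare sterile and inoculated replicates at 0, 2, 4 and 8 mM, holding your 4:1 lipid ratio. Put sterile 0 and 4 mM inserts in air alongside them to check the oxygen effect.
3. Read live/dead staining as well as leakage, because dead cells can remain in a convincing sheet. Permeability is basal volume × basal concentration / (area × time × apical concentration). Using mL, cm² and seconds gives cm/s.
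4. Assay basal cytokines such as TNF-α and IL-10, and run viability qPCR for all three strains.
5. Score the bile-plus-bacteria inserts against hypoxic inserts with neither addition, using replicate variation to set the margins. Don't make healthy bile-only or bacteria-only controls a condition of success. They are there to help you interpret the plate.
6. Use whichever passing dose lies nearest 4 mM, the approximate fasting level. If 4 passes, don't drop to 2 just to feel safe, as the bacteria may overgrow. A sensitive strain may dwindle, which is grounds for changing dose only if you need that strain.

If an occasional co-culture dies, check its inoculation first. An insert that missed its bacteria is just your rehearsal over again.

Nobody has pinned down why the protection occurs, and the evidence for it is slim. Treat it as your starting expectation, and confirm it with this plate whenever you change donor or strains.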